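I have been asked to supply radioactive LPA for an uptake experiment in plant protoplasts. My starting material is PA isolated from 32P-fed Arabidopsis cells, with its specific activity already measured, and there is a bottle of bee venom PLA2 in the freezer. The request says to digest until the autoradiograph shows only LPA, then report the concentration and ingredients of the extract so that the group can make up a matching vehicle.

What would I miss by following only phosphorus? Any lipid that lost it. Purchased venom enzyme may carry phosphatase activity, which would leave unlabelled monoacylglycerol in my extract and send the radioactivity into the water. I would still see only LPA. The evidence for this is qualitative, so I need to test our bottle. I will chromatograph the aqueous phase for free phosphate against an enzyme-free incubation, and stain a neutral-lipid plate with primuline, including a monoacylglycerol standard. My concentration will come from recovered LPA counts divided by decay-corrected specific activity, and my ingredient list will wait for the stain.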